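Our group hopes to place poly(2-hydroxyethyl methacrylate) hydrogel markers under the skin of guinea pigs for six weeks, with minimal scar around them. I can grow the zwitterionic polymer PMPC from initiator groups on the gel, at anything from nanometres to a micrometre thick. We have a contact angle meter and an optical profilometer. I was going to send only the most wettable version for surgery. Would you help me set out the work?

Don't let wetting choose. On poly(vinyl alcohol) in the mouse abdomen, micrometre PMPC wets perfectly but produces capsules several times thicker than bare gel does, while nanometre PMPC barely affects wetting and prevents encapsulation at 40 days. Whether that carries over to your gel, site and species is an open question. If it does, you would send your worst marker to surgery.

Prepare bare, thin-coated and thick-coated markers. For the thin layer, start with 50 mM free initiator, 2-hydroxyethyl 2-bromoisobutyrate, per 500 mM monomer, and confirm grafting by surface phosphorus.

Profile all three hydrated, with one lens and scan area, treating roughness only as a warning. If the thick layer is severalfold rougher than bare gel, test the thin one first. If it is smooth, carry both forward. Should the thin layer be much rougher itself, first try more free initiator.

Then implant your candidates with bare and initiator-only markers for the six weeks. Measure how often capsules form and their thickness, and keep only coatings that outperform the bare marker.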